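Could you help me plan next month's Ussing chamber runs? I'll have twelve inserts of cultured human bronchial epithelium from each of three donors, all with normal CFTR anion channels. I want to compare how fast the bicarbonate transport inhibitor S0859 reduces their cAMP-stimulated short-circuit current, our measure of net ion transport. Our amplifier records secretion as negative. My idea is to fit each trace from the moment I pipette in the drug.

Start by flipping the sign so that secretion is positive. Viewed that way, human bronchial cultures answer S0859 with a small, short-lived rise and then a modest decline. Your proposed fit would include both, so an apparent donor difference in speed could reflect a difference in the rise.

**Divide each donor's inserts.** I would use six as blocked controls. Give them amiloride against sodium absorption, 10 µM CFTRinh-172 against CFTR, 100 µM of the stimulant CPT-cAMP, and bumetanide against chloride uptake. Three then get S0859 and three get solvent. For the six test inserts, hold back CFTRinh-172 until the finish, and let the current level off before S0859.

**Read the controls donor by donor.** If drug and solvent look alike, and the tests have no early rise, fit as usual after mixing. Where there is a transient, time it and try starting the fit after it as your first choice.

**Check where the blocked trace ends.** If it regains baseline, you can try subtracting it instead, accepting that CFTR block may change the transient's size. If it stays lower, don't subtract, as that would take away real inhibition.

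**Fit the decline.** Use I(t) = I∞ + A·exp(−t/τ), where I∞ is the plateau, A is the amplitude and τ is the apparent time constant, including the time for drug access.

**Calculate plateau inhibition too.** Total CFTR current is the stimulated current before bumetanide minus what remains after CFTRinh-172. Express the S0859 drop as a fraction of that. Where blocked traces finish below baseline, use the absolute drop, which includes CFTR-independent current.

**Choose the comparison.** I can't promise that these adjustments recover the true kinetics, so refit each trace with a later start. If τ is stable, compare donors on τ. If it moves, or the transient takes up most of the decline, compare them on plateau inhibition only.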